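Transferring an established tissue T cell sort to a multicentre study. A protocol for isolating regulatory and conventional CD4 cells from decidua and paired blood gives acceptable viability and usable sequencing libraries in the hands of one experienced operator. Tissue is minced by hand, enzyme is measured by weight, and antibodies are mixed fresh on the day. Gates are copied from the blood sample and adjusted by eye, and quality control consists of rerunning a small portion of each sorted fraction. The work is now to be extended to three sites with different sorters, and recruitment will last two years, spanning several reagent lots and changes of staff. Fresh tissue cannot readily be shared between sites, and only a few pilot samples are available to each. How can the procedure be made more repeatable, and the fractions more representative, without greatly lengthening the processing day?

Standardise digestion and gating first, since these most affect which cells are collected, and move preparation off the processing day.

1. Fix the sampling site, wash off blood, and set a maximum delay, ideally four hours. Pool several regions and mince a set mass mechanically.
2. Dose enzyme by activity, using frozen single-use aliquots from a reserved lot. Keep volume, time and agitation constant.
3. Use dried antibody cocktails, or premixes of tested stability, and compare new lots alongside old ones.
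4. Match sorters using shared bead targets, a 100 micron nozzle or equivalent, and purity mode.
5. Gate each tissue against its own conventional CD4 cells by a written rule, because digestion and activation shift CD25 and CD127. Some decidual Tregs express CD127, so sort them as CD25 high, CD26 low, and take conventional cells broadly as CD25 low to intermediate to retain activated effectors. Keep CD25/CD127 gating for blood. Leave a gap between fractions and review files centrally.
6. Record viability and yield per gram. Reanalysis only confirms sorting accuracy, so periodically check identity by FOXP3 staining or TSDR methylation.
7. Circulate one batch of frozen blood cells, plus frozen digest if available, for training and quarterly checks.

Train on these first, then split each pilot tissue between the local and visiting experienced operators, with acceptance limits agreed beforehand. CD26 may not outperform CD127 everywhere, so compare both gates for purity and recovery on pilot aliquots stained for FOXP3 and Helios, then adopt one for all sites. Prepare libraries centrally from frozen lysates, balancing sites and study groups across batches. If a site cannot qualify, consider sorting frozen digests centrally for all sites, accepting some selective cell loss.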